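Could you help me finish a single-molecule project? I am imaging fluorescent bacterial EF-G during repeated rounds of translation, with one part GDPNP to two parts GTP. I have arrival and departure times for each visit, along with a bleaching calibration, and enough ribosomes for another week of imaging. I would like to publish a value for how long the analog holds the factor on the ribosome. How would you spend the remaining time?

Measure GDPNP:GTP ratios of 1:9, 1:2, and 3:1 at constant total nucleotide, plus GTP alone. Kinetic evidence suggests that bound EF-G escapes by replacing analog with GTP, so repeating one mixture could merely sharpen a number that changes severalfold with composition. Record for several minutes, fit fast and slow exponentials independently for each condition, and correct for bleaching. Then plot the slow fraction and slow lifetime against the ratio. A rising fraction alone fits an intrinsic lifetime. If the lifetime also climbs, exchange is supported, and you should publish each value with its ratio.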